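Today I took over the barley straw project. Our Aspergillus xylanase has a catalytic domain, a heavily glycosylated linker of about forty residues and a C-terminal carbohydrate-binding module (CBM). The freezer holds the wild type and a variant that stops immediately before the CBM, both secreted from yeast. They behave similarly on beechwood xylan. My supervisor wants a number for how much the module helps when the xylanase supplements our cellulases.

Such numbers come from shortening a protein and blaming any lost performance on the missing piece. Our variant, however, also has a dangling glycosylated linker. That can make it worse on straw than the catalytic domain alone, perhaps inflating the module's value severalfold. Normal activity on xylan does not rule this out.

I therefore need a third protein from the same yeast, without the linker. I will find the last catalytic helix in a model and stop a few residues later, ahead of the Ser/Thr stretch, since cutting tightly may cost stability. I will measure all three melting temperatures and work well below the lowest.

Next I will titrate each by moles over at least a hundredfold range into constant cellulase, and interpolate the dose D giving equal glucose at a fixed time. Several targets and replicates will show the uncertainty.

The net benefit of module plus linker is D(bare)/D(wild type). The linker's effect is D(variant)/D(bare). If that clearly exceeds one, I will lead with the net benefit and show both. Labs disagree about this penalty, so our own ratio must decide.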